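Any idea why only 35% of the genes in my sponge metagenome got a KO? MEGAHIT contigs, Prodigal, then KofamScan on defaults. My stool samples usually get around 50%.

That's probably normal. Sponge symbionts are much less well represented in KEGG than gut bacteria, and their divergent proteins often miss KofamScan's thresholds, so 35% wouldn't worry me. Three things could be contributing, likeliest first.

1. The proteins are novel or divergent. Look in the detailed output for strong hits just under threshold. The anvi'o program anvi-run-kegg-kofams rescues these conservatively. With its bit score fraction set to 0.5, it takes an unannotated protein's hits reaching half the threshold at an e-value of 1e-5 or less, and assigns a KO only if they all name the same one. Expect a few percentage points at most. eggNOG-mapper adds broader annotations.

2. The assembly is fragmented, so partial genes score too low. MEGAHIT keeps contigs down to 200 bp by default. Filter to at least 1 kb, and check that Prodigal ran with -p meta.

3. Host DNA is inflating the gene count. Prodigal doesn't handle introns and produces fragments and spurious ORFs from sponge sequence. Classify contigs with Tiara or Whokaryote and set the eukaryotic ones aside. Suspect this first if yours is a low microbial abundance species.

The quickest test is to recalculate the percentage from your existing results, first for complete genes (partial=00), then for complete genes on prokaryotic contigs over 3 kb. Treat one stool sample the same way. If the gap closes at the first step, it's fragmentation, and at the second, mostly host. Whatever remains is probably novelty, and you can carry on. Just check the near misses before calling any pathway absent.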